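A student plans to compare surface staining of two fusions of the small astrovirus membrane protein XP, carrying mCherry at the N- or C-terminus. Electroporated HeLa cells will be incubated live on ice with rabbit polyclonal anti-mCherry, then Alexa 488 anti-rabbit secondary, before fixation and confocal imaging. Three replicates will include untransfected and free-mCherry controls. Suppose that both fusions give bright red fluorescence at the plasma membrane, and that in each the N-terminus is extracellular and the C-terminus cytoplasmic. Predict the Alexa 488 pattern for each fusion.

Antibodies cannot cross the intact plasma membrane of a live cell, and keeping cells on ice suppresses endocytosis. Because both antibodies are applied before fixation, Alexa 488 marks only mCherry exposed outside the cell, whereas red fluorescence reports the tag on either side.

Could XP mask the tag and produce a false negative? That would require hiding nearly all the epitopes recognized by a polyclonal antibody. The bright red signal shows that mCherry is folded in both fusions, and a small membrane protein could hardly cover the whole surface of a 27 kDa barrel, so masking is not a realistic concern here.

The N-terminal fusion, mCherry-XP, will show a green rim, possibly patchy, that coincides with the red plasma membrane signal. Any internal red pool will remain unstained. The C-terminal fusion, XP-mCherry, will have a red membrane but only background Alexa 488, because its tag faces the cytoplasm. Untransfected and free-mCherry cells will also lack green staining. Surface labelling of the N-terminal fusion alone is the signature of an N-out, C-in topology.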